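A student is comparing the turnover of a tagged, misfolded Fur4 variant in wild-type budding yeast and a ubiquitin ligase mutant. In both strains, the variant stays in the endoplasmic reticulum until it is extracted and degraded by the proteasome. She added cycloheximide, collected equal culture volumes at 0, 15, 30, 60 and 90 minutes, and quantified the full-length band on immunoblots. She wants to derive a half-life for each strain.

Begin by asking which processes change the measured pool. For a permease at the cell surface, internalization removes molecules and recycling restores them. Cycloheximide can block the return of endocytosed Fur4, so a chase can conceal recycling and make a sorting mutant look normal. Measuring that return requires promoter shutoff without the drug.

This variant, however, is degraded from the endoplasmic reticulum. It never reaches the surface or endosomes, so there is no recycling step to lose. The ordinary chase analysis applies.

1. Let P be the amount of full-length protein, s its synthesis rate and k its degradation rate constant. If each molecule has the same chance of being degraded per minute, then dP/dt = s − kP.

2. Cycloheximide brings s close to zero, leaving dP/dt = −kP. Integration gives P(t) = P(0) × exp(−kt).

3. Within the linear range of the blot, background-subtracted band intensity I is proportional to P. Equal culture volumes avoid any need to correct for dilution by residual growth. Use a stable loading control to correct for differences in sample recovery.

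4. Divide each corrected intensity by the time-zero value for that strain. The proportionality constant cancels, giving the fraction remaining, F(t) = I(t) / I(0) = exp(−kt).

5. Take natural logarithms to obtain ln F = −kt. Plot ln F against time, check that the points are roughly straight, and fit a line. Its slope is −k. Leave out bands too faint to quantify.

6. Set F to one half to obtain the half-life, ln 2 / k. If little protein disappears during the chase, report only that the half-life exceeds 90 minutes.

7. Fit independent cultures separately and compare the strains using the spread of those estimates.

A reproducibly longer half-life in the mutant indicates slower degradation of the variant. The student can use her cycloheximide samples as they are.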